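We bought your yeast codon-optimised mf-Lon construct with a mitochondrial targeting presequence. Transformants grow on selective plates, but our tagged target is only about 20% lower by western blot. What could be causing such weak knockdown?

If your strain is ade2, suspect the culture conditions first, because degradation starts only once adenine runs low, even with constitutive mf-Lon. Harvest after 16 to 18 hours in selective synthetic medium with 19 mg/L adenine, without diluting back. Whether ADE2 strains behave similarly is uncertain.

There may also be too little mitochondrial mf-Lon, since growth on selection only confirms the marker. Test three fresh transformants. If your version is inducible, check the induction conditions, remembering that glucose represses GAL promoters.

Next, check the target. The degron must be at the extreme C terminus and face the matrix, so move any epitope tag upstream of it. Abundant or tightly assembled proteins can also resist depletion, and may need more protease or a flexible linker before the degron. If the target also resides elsewhere, blot proteinase K-treated mitochondria.

The quickest test is a matrix-targeted degron-GFP reporter, with and without mf-Lon. If GFP persists after adenine exhaustion, troubleshoot protease expression and import. If it disappears, focus on the target, and fall back on a repressible promoter to reduce its synthesis.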